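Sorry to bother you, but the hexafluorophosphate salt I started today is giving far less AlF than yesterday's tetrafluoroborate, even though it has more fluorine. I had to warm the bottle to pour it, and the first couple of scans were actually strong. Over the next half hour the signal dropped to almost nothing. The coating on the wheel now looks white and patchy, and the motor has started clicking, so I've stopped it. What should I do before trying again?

Your salt has almost certainly frozen on the wheel, and you were right to stop the motor. It went in warm, gave good signal while liquid, then crystallized, so the surface stopped being renewed. The clicking is probably the motor stalling against solid.

Don't force the wheel. Look up the melting point (about 60 °C if it's the ethylmethylimidazolium salt) and warm the bath gently until everything melts, including material on the scraper. Without a heater, vent, remove the assembly and dissolve the salt in acetonitrile or acetone, keeping solvent off the seals. Then check that the wheel turns freely, the coupling is tight and the scraper hasn't shifted. Avoid hot water or strong heating, because hexafluorophosphate can hydrolyze to HF. Clean up with gloves in a fume hood, and get your safety officer if you see fumes or etched glass.

For the next run, hold the bath 15 to 20 °C above the melting point, if the rig allows, and give the wheel half an hour to catch up. A clear film and steady signal for an hour will confirm the fix. Rerun the tetrafluoroborate at that temperature for a fair comparison, and leave out today's scans.

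If you can't heat the bath, use a hexafluorophosphate that stays liquid at room temperature, such as the octylmethylimidazolium salt, with its matching tetrafluoroborate.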